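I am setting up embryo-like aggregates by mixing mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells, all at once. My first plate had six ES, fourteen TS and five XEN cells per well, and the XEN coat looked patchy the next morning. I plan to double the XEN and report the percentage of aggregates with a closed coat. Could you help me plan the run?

That percentage would count failures as successes, because a closed coat may surround ES alone. XEN sticks to ES more strongly than TS does. Around five XEN cells leave room for TS to attach, while around ten can seal the ES cluster and exclude TS. Cells largely stop sorting within a day, so waiting is unlikely to help.

Your patchy coat may be healthy. XEN normally covers part of the ES cluster first and spreads over both compartments later.

Keep six ES and fourteen TS, and compare three, five, seven and ten XEN per well. Stain all three lineages on days 1 and 3. Treat ES that is already sealed on day 1 as a warning. On day 3, count an aggregate as correct only if one ES compartment touches one TS compartment and XEN surrounds both. Pick the dose that gives the most of these, expecting a minority even then.

The threshold is poorly defined and results differ between labs, so let this series decide for your lines.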